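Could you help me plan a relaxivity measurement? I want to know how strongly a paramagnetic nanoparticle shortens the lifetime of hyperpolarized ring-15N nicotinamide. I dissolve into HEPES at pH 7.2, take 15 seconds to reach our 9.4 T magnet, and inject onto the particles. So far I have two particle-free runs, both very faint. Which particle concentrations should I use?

Secure the particle-free signal first, since neutral nicotinamide loses nearly all its ring polarization at low field. Dissolve in ordinary water made alkaline with NaOH, and verify pH 12–13 in the product. The lifetime keeps lengthening far beyond the pKa of 3.35, and you need neither a protective additive nor a transport magnet. Skip D2O, which fails at neutrality and can lower T1 and polarization in base. If your particles require neutrality, mix in pretitrated acid at the magnet just before acquiring. Laboratories disagree about this, so compare both transfer pH values before choosing concentrations.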